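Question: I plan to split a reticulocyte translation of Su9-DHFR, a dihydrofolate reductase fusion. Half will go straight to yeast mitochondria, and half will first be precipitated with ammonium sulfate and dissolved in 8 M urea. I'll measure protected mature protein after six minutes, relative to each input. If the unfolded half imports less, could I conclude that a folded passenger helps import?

Best answer: You are crediting a drastic treatment with just one effect. Such steps tend to break weak associations as well, and the damage is easily read as a property of the sample. A cross-linked protein complex, for example, can be intact in solution yet come apart in a native gel, possibly because the run separates a weakened interface.

Your halves would differ in folding, but also potentially in which lysate proteins remain attached. Losing helpful ones would depress import, and you would wrongly attribute the drop to unfolding.

So no, that wouldn't follow. Precipitation and urea reduce import with strong presequences, including Su9, probably by removing cytosolic targeting factors, though the mechanism is less certain for Su9 than for Oxa1. Report only that the combined treatment lowered import. For efficient uptake, leave this precursor in undiluted lysate and add it last to energised mitochondria at 30°C, mixing promptly. Use urea for loading only where a comparison shows a gain.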